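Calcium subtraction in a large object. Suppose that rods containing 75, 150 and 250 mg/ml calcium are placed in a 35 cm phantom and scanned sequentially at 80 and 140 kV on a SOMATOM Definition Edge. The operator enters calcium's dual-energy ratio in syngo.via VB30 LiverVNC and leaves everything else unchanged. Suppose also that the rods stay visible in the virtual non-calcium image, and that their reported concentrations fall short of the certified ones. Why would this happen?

The cause is the iodine beam-hardening correction, which is on by default. It treats any entered ratio as a head-sized value and applies the size adjustment that iodine would need. Calcium's ratio changes less with size, so calcium is overcorrected. Some remains in the image, and concentration reads roughly a fifth too low. Reducing noise does not help, and entering a body-derived ratio while the correction runs counts size twice.

The same correction can drive split-filter values to the ends of the HU scale: the bottom with a head-derived ratio, and the top with a body-derived one.

The remedy is established for this scanner and software in 20 and 35 cm phantoms at 50–300 mg/ml, which covers these rods. Scan calcium standards at the subject's size with the intended technique, and take the slope of low-energy against high-energy HU. From head to abdomen, this ratio rises from 1.52 to 1.57 in sequential scans but falls from 1.19 to 1.14 in split-filter scans. For the rods, turn the correction off, enter the 35 cm sequential ratio and reprocess.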